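Products that stay where they are made can take control of a rate. Feed isolated mitochondria α-ketoglutarate and malate, and their later respiration on succinate is depressed, probably by leftover oxaloacetate. Two groups that really differ may now give matching rates, since both are being held back.

Likewise, a platinum and nickel glucose electrode reads lower with repeated use, possibly because oxidised sugar clings to the nickel. The chemistry is quite different, but each reading seems to depend on how well a product is cleared.

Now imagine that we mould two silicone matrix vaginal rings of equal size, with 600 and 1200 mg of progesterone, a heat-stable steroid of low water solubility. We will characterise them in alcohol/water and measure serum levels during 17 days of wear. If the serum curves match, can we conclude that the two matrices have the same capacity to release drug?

Notice that both sources discharge into a cramped space, where a backlog could force them to the same pace. The rings are our two mitochondrial groups, and dissolved progesterone, in roughly half a millilitre of fluid, is the uncleared product. We would underestimate the heavier matrix, and might reject a perfectly well-made batch.

Vaginal fluid can apparently saturate even as drug is absorbed, so beyond a threshold, loading raises sink release without raising delivery. We can clean an electrode between scans, but here we must calibrate the restriction. Compare aqueous release curves, and suspect a ceiling if they overlap. Confirm it from residual drug in both sets of worn rings. Then divide each ring's fitted sink rate constants by (1 + γ), solving for a separate γ that matches each loading's mean release at removal.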